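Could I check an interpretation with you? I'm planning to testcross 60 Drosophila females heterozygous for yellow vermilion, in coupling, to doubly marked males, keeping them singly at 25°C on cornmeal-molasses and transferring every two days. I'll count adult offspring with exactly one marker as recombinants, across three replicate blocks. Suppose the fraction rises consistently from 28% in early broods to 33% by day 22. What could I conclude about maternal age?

The main alternative I'd consider is differential survival. You score adults, so if yellow or vermilion offspring die more often, and that changes as later vials become less crowded, the recombinant fraction could shift without any change in meiosis.

Your cross largely cancels this, though. The parental classes carry either both markers or neither, while each recombinant class carries one. If each marker independently cut survival by 20%, parentals would average 82% survival and recombinants 80%, turning a true 33% into about 32.5%. To push it down to 28%, each marker would have to cut survival by roughly half in early broods, with that penalty then disappearing. That is implausible for these mild markers in two-day, single-female vials, and it would be obvious as a large shortage of yellow vermilion flies relative to wild type.

Later broods also come only from females that are still laying, so the rise could reflect which mothers remain. That would require heavy dropout strongly tied to recombination rate, which is unlikely among females of the same genotype. Your individual records let you confirm the trend within those that last throughout.

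You could reasonably conclude that recombination between yellow and vermilion increases with maternal age under these conditions, by about five percentage points, or 18% in relative terms, by day 22. Report it as a recombinant fraction, since double crossovers go undetected over this long interval, and keep the claim to this region and genotype.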